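A test adjusted to subjects that respond readily may register nothing from those that respond reluctantly. A difference of degree then passes for a difference of kind.

Tumour cells in blood, for instance, are counted by staining their cytokeratin. Directly labelled antibodies reveal cells rich in this protein but miss most of those with little. A brighter, two-layer stain recovers many of the cells that would have been scored as absent.

Similarly, touch is tested in rats by pressing with filaments of graded stiffness. The range used for paws often draws no response from the chin of an animal that is eating, although stiffer filaments make it flinch. In each case, the negative result reflects where the test stopped.

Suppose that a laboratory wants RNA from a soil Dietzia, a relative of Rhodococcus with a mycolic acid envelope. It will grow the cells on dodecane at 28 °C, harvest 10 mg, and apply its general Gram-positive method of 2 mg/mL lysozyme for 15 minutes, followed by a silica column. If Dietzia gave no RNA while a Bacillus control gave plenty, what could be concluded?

A single borrowed strength is deciding the matter, and anything with a higher threshold will read as zero. The Bacillus control corresponds to the bright cell or the paw: it shows only that the method works on an easy subject. To conclude that Dietzia is immune to lysozyme might be to discard a good, gentle method. Unlike the dim stain, however, this cannot be rescued at the detection stage, because RNA in unopened cells is never collected.

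Rhodococcus can also fail at the low dose, yet both it and Gordonia lyse reliably at a high one. Dietzia is untested, so the resemblance calls for a check. Digest matched pellets in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C, alongside an enzyme-free control. Purify on silica and avoid TRIzol. If the first digestion was merely too mild, distinct 23S and 16S bands should appear only with the enzyme.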